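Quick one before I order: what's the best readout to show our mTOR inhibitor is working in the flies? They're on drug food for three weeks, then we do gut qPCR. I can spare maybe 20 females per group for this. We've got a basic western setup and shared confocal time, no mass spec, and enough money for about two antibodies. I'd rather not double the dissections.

Use a western for phospho-S6K at Thr398, the standard fly TORC1 readout. Buy the Drosophila-specific phospho antibody, plus total S6K if you can find one validated in flies. Otherwise, get tubulin.

- Use four replicates of five females per group, snap frozen straight off the drug food at the same time of day. Heads and thoraces avoid variation from eggs and separate easily when frozen.
- Homogenise in about 100 µl of Laemmli buffer with phosphatase inhibitors, boil, load 10 to 15 µl and block in BSA.
- Test the antibody first on fed versus overnight-starved stock flies, since starvation should weaken the band.

This shows systemic inhibition. If you need evidence in the gut itself, dissect those 20 instead and run two pools of ten guts.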